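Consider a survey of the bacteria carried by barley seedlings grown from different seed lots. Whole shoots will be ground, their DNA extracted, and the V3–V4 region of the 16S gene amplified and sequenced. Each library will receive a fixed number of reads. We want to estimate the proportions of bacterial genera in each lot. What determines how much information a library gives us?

Reads sample the PCR product. Chloroplasts and mitochondria descend from bacteria and retain similar rRNA genes, so that product has three sources. Let B, C and M be the starting bacterial, chloroplast and mitochondrial copies, and b, c and m their fold amplification. The bacterial fraction is approximately

f = Bb / (Bb + Cc + Mm).

Standard primers amplify all three. When C greatly exceeds B, f is tiny, and deleting host reads afterward recovers no bacterial ones. This happens in grapevine galls and should be expected in green shoots. The method follows from the terms.

1. **Reduce c.** Align the primers to barley's organelle genes and choose a reverse primer whose last base matches bacteria but not chloroplast. In grapevine galls, this nearly eliminates chloroplast reads, probably by hindering extension.

2. **Keep c low.** A proofreading polymerase can cut off the mismatched base and restore amplification. Put one phosphorothioate bond between the last two bases, or use non-proofreading Taq. The evidence for these safeguards comes from other templates, so they are precautions for chloroplast.

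3. **Preserve b.** Bacteria that mismatch the primer can be lost too. Check SILVA, tolerating up to five mismatches but none in the five 3′ bases. Look especially at Cyanobacteria, Chloroflexi, Planctomycetes and Synergistetes, and retain standard primers if you need groups that are poorly covered.

4. **Allow for m.** Even with c at zero, f cannot exceed Bb / (Bb + Mm). Mitochondria lacking the mismatch still consume reads.

5. **Measure f.** Suppression is inconsistent across laboratories and cannot be assumed for barley. Sequence three extracts and a blank with both primer pairs, holding enzyme and cycling constant, and count the three sources separately. This reveals whether the primer helps, without identifying the mechanism.

6. **Solve for depth.** If chloroplast persists, recheck mismatch, protection and polymerase. If either organelle remains limiting, try C3-spacer blockers at no less than the 16S primer concentration. If chloroplast is almost gone, adopt the primer and, for N bacterial reads, sequence N / f reads per library, using the smallest pilot f.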